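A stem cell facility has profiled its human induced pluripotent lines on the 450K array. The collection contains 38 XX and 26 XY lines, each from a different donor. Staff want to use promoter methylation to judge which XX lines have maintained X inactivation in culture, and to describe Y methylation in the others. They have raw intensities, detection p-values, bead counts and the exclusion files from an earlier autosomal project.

The exclusion files come from autosomal work, where nobody needed them to cover X. The consequences follow from how the signal arises.

A probe binds bisulfite-converted DNA and is extended by one base. A variant near its tip can alter that reaction, so donor genotype can masquerade as methylation. Exclusion lists are made by overlapping probe positions with a variant reference, and can flag only what that search covered. Therefore:

X losses = number of unique probes in both the list and the manifest's X set.

Multiplying 11,232 X probes by the array-wide exclusion rate assumes even coverage, which cannot be taken for granted. Chen's 2013 polymorphic list contains no X or Y probes at all.

1. Compute that intersection for every list and chromosome. An empty X set signals missing coverage, whereas zero to nine Y entries may be accurate.

2. Select a recent annotation with X entries, ideally spanning the last five bases and extension site. Above 1% minor allele frequency, expect about 150–180 X exclusions. References can miss variants in underrepresented populations, so inspect those donors' fluorescence intensities too.

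3. Off-target binding is identified by a different search, so count cross-reactive lists separately. Chen's covers both sex chromosomes. Expect around 800–1,300 X and 115–175 Y flags.

4. XX lines give only background at Y probes, so pooling would fail most of those probes. Evaluate Y detection and variability in Y-bearing lines only. Bead counts and X detection can remain pooled.

5. Inferring inactivation requires methylation that tracks it. Consider dropping repetitive elements and cancer-testis promoters, the latter being typically methylated regardless. Verify alignment specificity for hits in retained repeats or the X-transposed region.

Because totals conceal chromosome-specific failures, tabulate each step's losses by chromosome and investigate unexpected zeros or near-total losses. Report reference versions, frequency thresholds and actual removals, declaring X unfiltered for polymorphisms if the list used omitted it.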